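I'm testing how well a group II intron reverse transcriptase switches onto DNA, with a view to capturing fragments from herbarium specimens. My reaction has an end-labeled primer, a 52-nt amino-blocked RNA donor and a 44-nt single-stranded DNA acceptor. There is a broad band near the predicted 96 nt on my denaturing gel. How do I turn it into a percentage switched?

Sequence every longer gel region, using amplification that does not require acceptor sequence. Even 96-nt products may lack acceptor, because the enzyme can enter another donor internally or at its blocked end, and free primer may initiate at template ends.

Calculate 100 × Σ(I × a) / [U + Σ(I × c)]. Here U is completed, unswitched signal, I is regional intensity, c is the fraction of reads starting with a properly primed, complete donor copy, and a is the fraction of all reads where that copy continues into acceptor. This weighting is unvalidated, so cross-check against a no-acceptor lane.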